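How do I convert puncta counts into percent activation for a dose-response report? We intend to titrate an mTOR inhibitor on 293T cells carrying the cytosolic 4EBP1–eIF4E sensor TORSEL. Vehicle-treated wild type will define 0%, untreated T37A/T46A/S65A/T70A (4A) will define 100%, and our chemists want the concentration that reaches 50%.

The weak point is the 100% anchor. In 293T cells, 4A gains further puncta with Torin1, so its untreated count is below the maximum. That inflates your percentages and puts the 50% crossing at too low a dose.

Mutate every serine and threonine in 4EBP1 to alanine to obtain constitutive puncta. Findings on 4A are mixed across labs, so compare both mutants with equally fluorescent wild type after 12 hours with or without 50 nM Torin1. Then calculate activation as 100 × (sample − vehicle)/(full mutant − vehicle).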